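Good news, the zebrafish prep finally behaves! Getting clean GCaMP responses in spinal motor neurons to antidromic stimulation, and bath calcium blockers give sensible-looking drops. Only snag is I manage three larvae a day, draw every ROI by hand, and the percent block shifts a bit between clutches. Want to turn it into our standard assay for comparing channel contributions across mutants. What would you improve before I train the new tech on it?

I'd tackle clutch variation first, since it could masquerade as a phenotype. Run mutants and wild-type siblings on the same day, blinded, across at least three clutches. Treat larvae as replicates, with clutch in the model, and use your existing variance to set numbers.

Fix age, temperature, segment, skin opening and drug exposure time. Stimulate at about 1.5 times threshold and recheck after blockade, because lost spikes mimic channel block. Interleave vehicle runs for rundown, finish with 100 to 200 µM cadmium, and keep trains short. GCaMP is nonlinear, so report baseline amplitude alongside percent block.

Blockers can also shrink or widen spikes, changing entry through other channels. This may not apply in zebrafish, so check spike shape where you image, for each blocker and genotype. Until then, report drug-sensitive fractions without ranking channels.

Three larvae a day is workable. Motion-correct and reuse one baseline ROI set throughout, trying Cellpose if drawing remains slow. Have the tech match your wild-type results before starting mutants.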